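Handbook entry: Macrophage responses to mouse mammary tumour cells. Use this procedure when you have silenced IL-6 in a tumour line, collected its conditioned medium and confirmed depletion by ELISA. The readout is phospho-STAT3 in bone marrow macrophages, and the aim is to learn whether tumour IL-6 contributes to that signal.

1. Titrate control medium from undiluted through 1:5, 1:20, 1:50 and 1:100, continuing until phospho-STAT3 falls. At full strength, residual IL-6 and redundant cytokines may saturate the response and conceal a successful knockdown.
2. Select a strength just below the plateau but clearly above background, because losing ligand can lower the signal there. Medium that is already submaximal needs no dilution.
3. Prepare control and knockdown media identically in serum-free medium for every replicate, so that dilution cannot explain a difference.
4. Record the dilution and any undiluted result, since contributing at one dose does not prove necessity at full strength.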